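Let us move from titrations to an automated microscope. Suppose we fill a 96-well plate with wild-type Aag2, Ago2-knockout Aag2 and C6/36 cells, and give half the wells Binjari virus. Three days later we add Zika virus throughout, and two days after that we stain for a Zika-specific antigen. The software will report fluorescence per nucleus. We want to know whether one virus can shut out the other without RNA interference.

A quick reading would take dark wells in the two deficient lines as proof that RNA interference is unnecessary. But those are the very lines that acute Binjari infection harms. Give it about four days and their viability is below half that of uninfected cells.

You may object that we divided by the number of nuclei. That corrects for how many cells remain, but a sick cell still has a nucleus. And the Zika-only wells? They tell you how each line performs when it has never seen Binjari. Injury is likely to explain part of the darkness, while the viruses may also be competing for supplies. Either could cover up the absence of the normal mechanism.

So here is the order of work. Begin with cells cleared of resident viruses, because most Aag2 stocks come with a flavivirus of their own. Next, and this matters most, prepare companion plates with Binjari alone at a multiplicity of 1, giving every line three infected and three uninfected wells per time point. On challenge day and staining day, look at the cells and run MTT. Subtract background and divide infected by uninfected within each line.

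Does a deficient line fall clearly further than the wild type, or are both badly hurt? Then you have a confounded comparison, though no verdict on what stopped Zika. Are they comparably healthy? Then check doubly infected wells too, and verify that intracellular Binjari levels are similar before comparing fluorescence.

Make wild-type Aag2 your principal model. It looks normal, gives up about a quarter of its viability, and shows milder suppression, sometimes none. If you must include C6/36, add persistently infected cultures. Their appearance recovers after 5 passages and their titres settle over 10 to 30. They exclude more weakly, but they also hold less Binjari, so you cannot credit the difference to health alone. The knockout may never tolerate persistence.

When the deficient lines fail your checks, publish the wild-type measurement and say that dependence on RNA interference remains an open question.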